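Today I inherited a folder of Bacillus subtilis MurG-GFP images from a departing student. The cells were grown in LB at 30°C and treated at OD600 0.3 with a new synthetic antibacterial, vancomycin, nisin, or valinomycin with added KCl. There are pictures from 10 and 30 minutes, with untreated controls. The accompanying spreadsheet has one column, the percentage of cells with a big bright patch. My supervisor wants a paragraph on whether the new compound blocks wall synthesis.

The spreadsheet's only column records the feature all three reference drugs share. Even valinomycin makes big patches, because depolarization clusters the fluid domains MurG occupies while MurG stays on the membrane. That percentage cannot identify a wall inhibitor.

I'll reopen the raw files, drop phase-pale cells, and add columns for small foci and cytosolic glow, using identical contrast settings that reveal faint spots. If small foci remain beside the patches, the compound looks like valinomycin. If they are gone, it looks like vancomycin, and if fluorescence has also entered the cytosol, it looks like nisin. I'll start at 10 minutes, because valinomycin leaves fewer small foci later. I also need to confirm that doses reduced growth by 50–70% without lysis and that a KCl control exists.

With one reference per class, a resemblance is only a lead. Before claiming a mechanism, I'll check depolarization using DiSC3(5) plus GFP-MinD, and overlay GFP-MreB pictures taken 30 seconds apart. Complete overlap of unclustered MreB on the membrane would support wall synthesis arrest.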